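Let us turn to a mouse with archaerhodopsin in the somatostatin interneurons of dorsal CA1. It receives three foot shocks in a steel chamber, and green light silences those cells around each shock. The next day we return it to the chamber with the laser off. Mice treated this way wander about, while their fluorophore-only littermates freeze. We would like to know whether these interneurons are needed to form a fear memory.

We cannot tell yet, because the memory may emerge only when those cells are silenced again. Test without shocks in both a novel context and the training chamber, counterbalancing their order, since some manipulations restore freezing only where training occurred. Using the training light settings, record two minutes off, three on, and two off. Compare light-period minus initial freezing with the controls' change. A reversible rise that requires earlier pairing of light and shock means a memory formed. Results differ between labs, so check this in your own preparation.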